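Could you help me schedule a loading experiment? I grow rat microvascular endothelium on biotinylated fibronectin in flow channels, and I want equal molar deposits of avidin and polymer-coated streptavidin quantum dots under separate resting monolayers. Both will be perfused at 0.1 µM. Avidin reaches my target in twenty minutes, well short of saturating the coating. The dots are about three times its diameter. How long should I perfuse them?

Start with about five minutes. Scaling by diameter suggests an hour, but that assumes a common pathway. Avidin passes between cells, while these dots apparently go through them, with an apparent permeability that can be around fourfold higher. At equal concentration and area, loading time varies inversely with permeability, giving 20/4 minutes.

That factor may differ for your formulation, so image a pilot channel every two minutes after flushing, calibrating each tracer's brightness separately. Then strip off the cells and measure what remains, because dots lodged in cytoplasm would inflate your deposit.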